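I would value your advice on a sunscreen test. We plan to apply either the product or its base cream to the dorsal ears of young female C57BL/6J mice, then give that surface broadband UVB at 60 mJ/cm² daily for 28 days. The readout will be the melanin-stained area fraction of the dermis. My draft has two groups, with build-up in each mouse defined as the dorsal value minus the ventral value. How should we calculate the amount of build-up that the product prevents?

Add a third group of matched mice that receive base cream, depilation and anaesthesia but no UVB. They will tell you the untreated value, which the ventral face cannot do. On your schedule, UVB raises dermal melanin dorsally and lowers it ventrally to less than unirradiated mice have. Your draft would score both changes as build-up, overstating the very increase you are trying to prevent.

Stain all three groups in one run, and measure epidermis and dermis separately on both faces. Calculate dorsal build-up in each irradiated group as its dorsal mean minus the unirradiated dorsal mean. The amount prevented is the build-up with base cream minus the build-up with sunscreen. Divide that by the build-up with base cream if you want a proportion.

Next, compare each group's ventral values with the unirradiated ventral values, and do the same for the two-face totals. You need those totals before making any statement about pigment in the whole ear. Base your protection figure on the dorsal comparison across the three groups.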